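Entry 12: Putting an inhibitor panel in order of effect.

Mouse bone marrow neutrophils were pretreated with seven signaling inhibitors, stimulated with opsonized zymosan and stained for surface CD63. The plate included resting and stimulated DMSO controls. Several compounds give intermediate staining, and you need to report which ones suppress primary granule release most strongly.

These data cannot settle the order. CD63 rides on other vesicles besides primary granules, and roughly half the signal can persist when myeloperoxidase (MPO) release is fully blocked. The gap depends on the pathway inhibited, so compounds can swap places. Disrupting kinase signaling can also lower resting CD63, which a shared baseline miscounts as inhibition.

To fix this, repeat the experiment with a cargo measurement and a baseline for every compound.

1. Pilot the zymosan dose. MPO may only double, so set replication from the variability you see.
2. Prepare resting and stimulated wells for each inhibitor and DMSO, matching cell numbers and exposure times.
3. After stimulation, chill and centrifuge the plate. Store supernatants at −80°C with protease inhibitors.
4. Run an MPO ELISA, starting around 1:30 to 1:50 and adjusting to stay on the standard curve.
5. Stain unpermeabilized pellets for viability, Ly6G and CD63, recording intensity and percent positive. Drop toxic compounds, since dead cells leak MPO.
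6. For each readout in each experiment, calculate percent inhibition as 100 × [1 − (drug stimulated − drug resting) / (DMSO stimulated − DMSO resting)].
7. Rank by mean MPO inhibition over three or more independent experiments. Call differences within noise ties, and show CD63 alongside.
8. Report each compound's resting CD63 relative to DMSO and its fold rise on stimulation. Where baselines differ, stain permeabilized cells for total CD63.
9. Check zymosan uptake, because a compound could act by preventing ingestion.

If the readouts conflict, trust the cargo, preferably with confirmation by elastase. Do not apply a correction factor to the old plate. Evidence for the mismatch is narrow, and brief drug exposure may move baselines less than gene deletion does. Your paired measurements will show whether CD63 alone can serve for this panel in future.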